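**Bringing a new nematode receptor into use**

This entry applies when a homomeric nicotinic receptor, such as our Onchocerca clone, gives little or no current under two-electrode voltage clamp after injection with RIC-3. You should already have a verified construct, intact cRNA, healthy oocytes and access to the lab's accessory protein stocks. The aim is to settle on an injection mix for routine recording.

The effects of accessory proteins do not add up in oocytes. Two useful helpers can give less current together than either gives alone, so a silent mixture excludes none of its ingredients.

1. Run receptor plus RIC-3 beside a proven related receptor. These establish the baseline and show that the batch expresses.
2. Add NRA-2, NRA-4 and EMC-6 to the baseline in three separate groups, because even the two NRA proteins can interfere.
3. Use 12.5 ng of each cRNA in 50 nL. Equalize total RNA with an unrelated transcript so that load cannot explain differences.
4. Test 12 to 15 cells per group with 100 µM acetylcholine, because responses are small and variable.
5. Compare groups on matching days through at least day three, because weak expression builds slowly.
6. Repeat the leading condition in another batch, because evidence for any helper ranking is thin.
7. Add further helpers individually, retaining only combinations that surpass the best single addition. If no single helper works, try pairs, because combinations sometimes help.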